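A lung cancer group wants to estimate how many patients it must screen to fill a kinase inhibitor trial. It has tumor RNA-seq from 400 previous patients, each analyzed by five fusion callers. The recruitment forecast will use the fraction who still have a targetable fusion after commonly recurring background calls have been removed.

Reports arise from real fusions and caller errors. If a pair has prevalence p, and caller i falsely reports it with probability eᵢ, independent errors and complete detection give a pooled frequency of p + (1 − p)[1 − ∏(1 − eᵢ)]. One large eᵢ therefore gets a rare driver deleted as background, understating eligibility. False agreement requires coinciding errors, which are rarer. So retain caller identities, require agreement first (try three of five), and calculate frequency only from patients meeting that requirement. Because callers can share errors, verify that confirmed fusions survive before forecasting.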